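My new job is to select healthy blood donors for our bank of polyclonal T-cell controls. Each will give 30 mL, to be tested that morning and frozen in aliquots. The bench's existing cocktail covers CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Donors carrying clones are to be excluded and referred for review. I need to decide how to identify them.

Having enough cells to find small populations is no problem with 30 mL.

What bothers me is that the cocktail sees only half of an either-or choice. With a test like that, anything landing midway is unassigned, however neat it looks. Boxing those events and admiring their tightness would add no evidence.

Here the midway events would be TRBC1-dim cells. Such subsets commonly arise as artefacts of single staining, even without T-cell disease, and their cause is unresolved. Rejecting everyone who has one would lose good donors and alarm healthy people. Passing them all would be unsafe too, because small real clones also occur without malignancy.

My rule will be that a dim subset alone means "indeterminate, hold the aliquots". I'll add TRBC2 to the cocktail, drop γδ cells, and find candidate populations through the CD markers, with at least 200 events apiece. Background cells should separate clearly, with TRBC2:TRBC1 ratios near 1.3 for CD4+ and 1.8 for CD8+ cells. After checking the limits locally, I'll exclude a donor for clonality only when an independently gated population falls below 0.18 or above 5.7.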